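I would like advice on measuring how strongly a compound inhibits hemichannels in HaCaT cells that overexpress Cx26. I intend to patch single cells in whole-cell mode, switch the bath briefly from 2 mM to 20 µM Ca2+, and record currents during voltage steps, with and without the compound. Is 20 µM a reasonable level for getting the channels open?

Yes, it is. A 20 µM start does harm in these cells when the readout is the area of an indicator trace after Ca2+ add-back, because it removes the delayed Ca2+ wave that supplies much of that area. You are measuring current directly at a controlled voltage, so your result needs no wave. Record in 2 mM Ca2+, switch briefly to 20 µM, and run the same voltage steps with vehicle, your compound and a validated hemichannel blocker. Compare the blocker-sensitive currents, and keep your low-Ca2+ bath as planned.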